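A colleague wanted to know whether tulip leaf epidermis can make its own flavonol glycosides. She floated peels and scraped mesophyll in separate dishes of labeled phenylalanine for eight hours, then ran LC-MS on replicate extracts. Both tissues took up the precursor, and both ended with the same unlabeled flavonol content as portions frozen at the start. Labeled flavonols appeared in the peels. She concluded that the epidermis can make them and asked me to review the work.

Her conclusion is sound. Separate incubations mislead when a tissue loses its product in the medium, as lupin epidermis does with alkaloids, so that a producer looks inactive. That calls for feeding a whole leaf and peeling only at harvest. Here, however, both tissues kept their unlabeled flavonols, so there is no such loss to correct. The peels took up precursor and accumulated labeled product with no neighboring tissue to supply it. She should keep her protocol and report that the epidermis can make these compounds.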